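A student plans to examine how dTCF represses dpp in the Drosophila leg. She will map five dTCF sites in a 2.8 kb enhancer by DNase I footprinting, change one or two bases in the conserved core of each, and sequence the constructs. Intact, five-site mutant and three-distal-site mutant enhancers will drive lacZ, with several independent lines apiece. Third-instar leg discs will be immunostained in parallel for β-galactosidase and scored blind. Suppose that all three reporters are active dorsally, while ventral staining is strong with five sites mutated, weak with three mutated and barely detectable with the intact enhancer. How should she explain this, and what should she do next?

The informative feature is that removing binding sites increases ventral expression while dorsal activity survives. The mutant enhancers still function, and what they have lost is a restraint in the region where Wingless signalling is high.

One concern is that a substitution could create an activator site or disrupt an overlapping site for another repressor. Only five to ten bases in 2,800 are changed, so spacing and most other motifs are preserved. An accidental activator site would have to explain the stronger effect of five mutations as well as the weak effect of three, making it less economical than progressive loss of dTCF binding. An overlapping repressor is possible, but would likewise need to be affected in both groups of sites.

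Another concern is the readout. β-galactosidase persists for many hours, comparable to or longer than a disc cell cycle of roughly ten hours, and staining can saturate. Persistence could obscure when repression failed, and saturation could hide a general rise in enhancer strength. Going from barely detectable to strong probably takes a severalfold increase or more, which should be obvious dorsally in unsaturated images if it were general. Ventral-to-dorsal ratios will check this, while consistency across independent lines makes insertion effects unlikely.

The best explanation is that the dTCF sites directly mediate ventral repression and contribute cumulatively, with the two remaining sites providing substantial but incomplete repression. The data do not establish cooperativity or distinguish site number from site identity. She should next confirm that the substitutions abolish dTCF binding and mutate the two proximal sites alone. She should then test Wingless dependence: activated Armadillo in dorsal clones should repress the intact reporter but spare the five-site mutant, and blocking signalling ventrally should derepress the intact reporter with little further effect on the mutant.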